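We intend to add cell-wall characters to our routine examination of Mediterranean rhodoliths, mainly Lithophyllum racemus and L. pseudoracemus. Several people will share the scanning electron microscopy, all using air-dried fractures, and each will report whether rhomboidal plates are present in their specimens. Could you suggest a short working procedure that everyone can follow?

Above all, have everyone name the tissue they score. These algae show well-formed primary rhomboids in the hypothallus while the same individual's perithallus, and often its epithallus, looks irregular. Operators choosing fields freely could give opposite answers for one specimen.

1. Run an in-house check, as laboratories' results disagree. Using a few identified specimens, image walls between adjacent filaments across all three tissues of each fracture at matched magnification. Swap images with tissue names removed, and compare the rates of clear rhomboids.
2. For routine work, read the epithallial and meristem walls and accept definite rhomboids. Judge the outer crystallites parallel to the membrane, seen face-on, and leave the radial rods out of this score.
3. When shapes are doubtful, try the secondary hypothallus overlying old conceptacles, looking for plates about 0.3–0.4 µm across. Its benefit to classification is unproven, but it is the first place to turn.
4. Compare specimens only within a tissue.

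Send back any report of "absent" that rests on doubtful shapes without a search for hypothallus.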